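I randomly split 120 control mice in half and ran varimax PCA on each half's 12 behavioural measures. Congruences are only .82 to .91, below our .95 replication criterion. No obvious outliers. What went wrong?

Probably nothing went wrong. Random halves come from the same population, so you're seeing the sampling noise of 60 mice on 12 measures, where .95 is often out of reach.

Check that you matched component order and signs, then Procrustes-rotate one half onto the other, since separate varimax rotations exaggerate disagreement. Use parallel analysis too, and drop any surplus component. Repeat over about 500 splits and report the median and range.

For your actual solution, fit all 120 mice and bootstrap the loadings, as halves understate its stability. If .95 is mandatory, simulate from that solution to estimate how many mice you'd need.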